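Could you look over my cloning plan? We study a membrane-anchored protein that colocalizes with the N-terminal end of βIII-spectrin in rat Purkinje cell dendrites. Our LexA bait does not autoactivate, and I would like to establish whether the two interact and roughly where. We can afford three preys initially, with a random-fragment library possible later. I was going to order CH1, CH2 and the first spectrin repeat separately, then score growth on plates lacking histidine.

I would spend those constructs differently, and make sure one starts inside CH2. In related β-spectrins, the first CH2 helix suppresses binding even after CH1 is removed. Deleting it too can turn a barely detectable interaction into a strong one. Your panel keeps that helix attached to CH2 and also splits any site spanning a junction.

1. Align your spectrin with mouse βII-spectrin and mark individual helices as well as domains. Transfer the βII positions below to your protein.
2. Order the equivalent of 185–411 first. It lacks CH1 and the first CH2 helix but keeps the remaining CH2, the linker and the first repeat.
3. Order its match, 169–411, with the helix restored. This tests inhibition and covers a partner that needs intact CH2.
4. Use the third slot for a shorter junction fragment, 231–349. If you have reason to suspect CH1 binding, choose 1–411 instead.
5. Plate all three, with empty-bait controls, at 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM 3-aminotriazole. Without it, weak and strong pairs can look alike. Tolerance gives a ranking, not an affinity.
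6. Blot weak preys to confirm expression. A cut fold may be sticky, so follow up positives with bait point mutants and equivalently truncated paralogues.
7. If you screen the library, take the largest start and smallest end among positives as the shared region, remembering that it may not bind alone. If many positives never extend beyond some residue, suspect an inhibitor past it, and exclude library bias with matched constructs.

The helix evidence comes from βI and βII, so your matched pair is the test for βIII, and masking would still be an inference. Seek independent support, such as nanoscale colocalization, since pull-downs and co-immunoprecipitation may fail. Finally, test a nonbinding bait variant in neurons, because binding may be dispensable for function.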